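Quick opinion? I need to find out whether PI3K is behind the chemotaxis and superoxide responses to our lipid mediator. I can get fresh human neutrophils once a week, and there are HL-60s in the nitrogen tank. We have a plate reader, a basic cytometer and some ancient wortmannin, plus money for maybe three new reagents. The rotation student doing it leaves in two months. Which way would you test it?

I'd use inhibitors on fresh neutrophils, since growing, differentiating and validating HL-60s would eat much of the two months.

1. Buy fresh wortmannin, a PI3Kγ inhibitor such as eganelisib (your mediator probably acts through a GPCR), and a fluorescent phospho-Akt Ser473 antibody for flow. If you lack assay supplies, drop the γ inhibitor first.
2. Spend two weeks finding the mediator's dose response in both assays, with fMLP as a positive control. Chemotaxis usually peaks at lower doses than superoxide.
3. Pretreat for 15 to 30 minutes with 50 to 100 nM wortmannin, roughly 10 to 300 nM eganelisib or matched DMSO. Dilute wortmannin just before use because it decays in medium.
4. Measure superoxide by SOD-inhibitable cytochrome c reduction at 550 nm. PMA should still work with PI3K blocked, making it a useful toxicity control.
5. Run 3 µm Transwells for 45 to 60 minutes and count migrated cells on the cytometer. Include mediator on both sides to control for chemokinesis.
6. Confirm that phospho-Akt rises at one to two minutes and is blocked by the inhibitors, then repeat across four or five donors.

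Chemotaxis may fall only partly even when superoxide disappears, as neutrophils can navigate without PI3K. I'd thaw the HL-60s only if donors fall through or you later want a knockout.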